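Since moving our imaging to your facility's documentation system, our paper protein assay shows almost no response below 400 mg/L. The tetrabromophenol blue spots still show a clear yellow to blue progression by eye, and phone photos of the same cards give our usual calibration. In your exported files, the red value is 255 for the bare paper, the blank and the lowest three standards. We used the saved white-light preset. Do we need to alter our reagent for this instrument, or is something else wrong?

Your reagent is fine, and the images are almost certainly overexposed. A value of 255 is the ceiling of an 8-bit file, so the paper, blank and low standards all record as identical. Yellow spots reflect red strongly, which is why the low end disappears first.

1. Check the original files, if you have them. If their red values are below the maximum, only the export is clipping, and you can export them again as full-range TIFFs without automatic contrast.
2. Otherwise, retake the images with manual exposure, using reflected white light. Halve the preset's exposure time repeatedly until bare paper reads about 200 to 230 in red. Darkening the existing images cannot recover the lost information.
3. If red still clips while green and blue are much lower, set the white balance on bare paper. If the shortest exposure is still too bright, dim the lamp or close the aperture.
4. Run a fresh standard series at your usual read time and photograph it with your phone too. The low standards should now separate, although the slopes may differ between cameras.
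5. Save the settings as your own preset and build a new calibration with them.

Include bare paper in every frame so you can catch clipping immediately. For the affected runs, use your phone photos and their calibration, and keep using the phone until the two methods agree on a control sample.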